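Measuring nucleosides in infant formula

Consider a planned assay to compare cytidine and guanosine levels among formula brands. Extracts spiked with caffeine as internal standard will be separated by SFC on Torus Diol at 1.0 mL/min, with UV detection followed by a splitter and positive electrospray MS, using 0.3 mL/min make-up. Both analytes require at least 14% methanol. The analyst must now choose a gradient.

The customary 2% start serves caffeine poorly under these conditions. Its MS area scatters by around 15% RSD, even with make-up flow and unchanging retention, and ratios inherit the error. Begin at about 10% instead.

Because the benefit is known only anecdotally, and formula extracts may behave differently, run six replicates from each start. Compare UV and MS area precision for caffeine and one nucleoside. When scatter peculiar to caffeine's MS signal shrinks and the analytes remain resolved, adopt the higher start.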